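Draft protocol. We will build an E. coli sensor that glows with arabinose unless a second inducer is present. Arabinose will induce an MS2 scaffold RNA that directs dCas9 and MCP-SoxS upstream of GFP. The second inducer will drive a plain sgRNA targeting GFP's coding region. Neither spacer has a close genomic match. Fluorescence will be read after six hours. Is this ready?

Comments. Off-target binding is the usual fear, but the spacers have no close matches.

More important, both inputs work through one limited component. A rival that occupies such a component weakens its other user, much as excess random DNA can erase a selective protein's binding to a labelled probe, possibly by tying the protein up.

Here plain sgRNA appears to outcompete the scaffold RNA for dCas9. With both aimed at one gene, activation can nearly vanish before the sgRNA is even induced, probably through leak. You might blame the arabinose input. Findings vary between labs, so revise and verify:

1. Put both guides on the b2 scaffold with one MS2 hairpin. The downstream guide should still repress, although it recruits SoxS.
2. Keep expression moderate, and use a tight promoter for the repressor.
3. Read GFP with neither inducer, each alone and both.
4. Repeat without the repression site. A drop on inducing the repressor suggests competition. Weak activation only with the site present, even uninduced, suggests leak.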